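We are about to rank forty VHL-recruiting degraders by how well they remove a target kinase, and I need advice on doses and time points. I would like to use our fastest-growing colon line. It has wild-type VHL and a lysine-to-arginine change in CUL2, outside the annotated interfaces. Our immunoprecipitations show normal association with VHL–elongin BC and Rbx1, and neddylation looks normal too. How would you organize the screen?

Qualify the line first, because a defective ligase could make good compounds look inactive. Your blots omit substrate capture, which even a conservative cullin change may weaken. That warning rests on limited CUL3 evidence, so check it directly for CUL2.

With an established degrader and brief proteasome inhibition, compare target recovered per immunoprecipitated VHL alongside matched wild-type or variant CUL2. Also deplete CUL2 and VHL separately here and in several wild-type lines, checking that target rises during degrader treatment. If recruitment or that response is deficient, optimize dosing in a responsive line.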